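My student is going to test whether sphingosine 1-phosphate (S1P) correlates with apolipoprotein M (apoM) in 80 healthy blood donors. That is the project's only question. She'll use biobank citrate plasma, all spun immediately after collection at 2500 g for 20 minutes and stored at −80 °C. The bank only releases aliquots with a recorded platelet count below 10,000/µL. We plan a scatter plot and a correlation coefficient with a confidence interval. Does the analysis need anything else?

Go ahead with the analysis as planned. Centrifugation becomes a concern when you compare S1P concentrations across protocols or borrow a reference mean from a different preparation. In some labs, a long, hard spin like the biobank's gives slightly higher values than a moderate spin that clears most platelets.

Your student is asking only how two measurements vary together within one identically prepared set, and the correlation between S1P and apoM changes little after hard spins. Multiplying every S1P value by a conversion factor would leave the coefficient exactly as it was. Platelet-rich plasma does weaken the relationship considerably, but the bank's counts already rule that out.

Have her measure both analytes in each donor and plot one against the other. She can use Pearson's coefficient if the relationship is roughly linear without extreme values, or Spearman's otherwise. In healthy donors, she can expect something around 0.6. She should describe the biobank's preparation in her methods and report the coefficient with its 95% confidence interval.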